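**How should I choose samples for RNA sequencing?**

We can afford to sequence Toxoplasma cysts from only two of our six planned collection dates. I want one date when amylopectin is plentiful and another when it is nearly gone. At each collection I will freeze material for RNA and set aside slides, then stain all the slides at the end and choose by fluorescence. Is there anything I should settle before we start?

Settle how those slides are preserved. Use 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then move them to PBS at 4 °C until you do the periodic acid–Schiff stain.

It is tempting to fix and park them in −20 °C methanol to stop the carbohydrate leaching. However, these starch-like granules don't dissolve in buffer, and the methanol route costs you fluorescence. You might still rank the dates correctly, but "nearly gone" depends on a threshold. You could end up sequencing supposedly depleted cysts that still had substantial reserves.

Stain everything together and photograph roughly 30 randomly chosen cysts per date, using an exposure that doesn't clip the brightest. For each central section, calculate the pixels above your high cutoff divided by all cyst pixels. Try 50 on an 8-bit scale, adjust it once, and choose your dates from those fractions and the full histograms.

The methanol warning is based on qualitative observation, and there is no established expiry for slides in PBS. Test duplicates after a short and a long wait, so that storage time doesn't choose your samples for you.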